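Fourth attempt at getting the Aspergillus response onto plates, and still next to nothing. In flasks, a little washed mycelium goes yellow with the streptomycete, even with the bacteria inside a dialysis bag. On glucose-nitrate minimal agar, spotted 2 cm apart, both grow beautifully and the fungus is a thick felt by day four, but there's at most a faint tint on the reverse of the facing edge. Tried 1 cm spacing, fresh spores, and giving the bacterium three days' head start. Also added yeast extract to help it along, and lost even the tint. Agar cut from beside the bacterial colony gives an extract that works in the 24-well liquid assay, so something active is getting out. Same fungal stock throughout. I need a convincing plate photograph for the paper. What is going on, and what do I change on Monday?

Your fungus is probably too dense. Even minimal agar grows a thick felt, which may leave too little inducer per cell, though nutrients or age could also matter. Losing the tint with yeast extract fits. Limited spread comes second, since your extract doesn't show how far the inducer reaches.

On Monday, pour agar with no added carbon or nitrogen (per litre, 0.52 g KCl, 0.815 g KH₂PO₄, 1.045 g K₂HPO₄). Cut two 15 mm wells, trying several spacings. Fill one with your minimal agar plus required supplements, the other with bacterial medium such as M79. Inoculate each with 1 µl of spores, 5 × 10⁶/ml for the fungus and 5 × 10⁸/ml for the bacterium. Over about seven days at 30°C, thin mycelium should spread out and yellow on the facing side. Include bacterium-free controls for starvation pigment. Photograph daily from underneath against white, before spores mask the colour. Fine hyphae can make unseen contact, so confirm with dialysis tubing, expecting weaker colour.

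As a backup, grow a bacterial streak for three or four days on 15 ml plates without yeast extract. Overlay with 3 ml of 0.7% agar at 42°C containing a little washed young mycelium. Compare your usual recipe with one tenth the glucose, nitrate or both, changing both layers.

On bacterium-free duplicates, add extract and solvent to separate wells. Yellow only on lean plates implicates nutrition or the resulting density, while yellow throughout points to age or starting density. If only extract works, use a broader, older streak. Failing that, lay washed mycelium on cellophane over a bacterial patch.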